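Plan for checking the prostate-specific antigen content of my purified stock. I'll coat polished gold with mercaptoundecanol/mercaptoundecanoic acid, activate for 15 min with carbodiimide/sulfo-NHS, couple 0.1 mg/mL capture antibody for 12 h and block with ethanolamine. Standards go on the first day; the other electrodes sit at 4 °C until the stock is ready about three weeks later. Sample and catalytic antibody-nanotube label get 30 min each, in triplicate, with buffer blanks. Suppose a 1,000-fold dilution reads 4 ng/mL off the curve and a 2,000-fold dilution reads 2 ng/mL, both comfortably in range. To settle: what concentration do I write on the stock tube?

The two dilutions agree, since 4 ng/mL multiplied by 1,000 and 2 ng/mL multiplied by 2,000 both give 4 µg/mL. That agreement argues against saturation or a large additive background. It cannot reveal a proportional loss of electrode sensitivity, which would lower both readings together.

The three-week wait is the obvious place for such a loss. Air can oxidise the gold-thiolate bond, storage liquid can remove some thiol, and drying can unfold antibody. However, eleven-carbon chains form a well-packed layer that changes slowly in the cold and dark. The carbodiimide chemistry may inactivate some antibody at the outset, but does so for the standards too, and leaves stable amide links. Ethanolamine quenches the remaining esters, so no reactive surface persists through storage. IgG itself generally tolerates weeks of refrigeration, on the electrode or on the nanotube label. An answer wrong by twofold would require half the response to disappear. For electrodes kept covered and hydrated, a rough expectation is a loss of no more than 10 to 15%, which is comparable to ordinary assay uncertainty.

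The dilution tubes and tips are the other surfaces that matter, because protein at a few ng/mL can adsorb to plastic. Standards at similar concentrations in the same diluent suffer similar losses, however, and a limited number of adsorption sites would tend to deplete the weaker dilution disproportionately. The exact twofold ratio gives no sign of that.

The tube should be labelled approximately 4 µg/mL PSA, with the date and a note that the value comes from immunoassay. Any storage bias is likely to be small and downward, and does not justify a correction. If the stock must serve as a precise calibrator, one fresh standard on the stored electrodes would measure that drift.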